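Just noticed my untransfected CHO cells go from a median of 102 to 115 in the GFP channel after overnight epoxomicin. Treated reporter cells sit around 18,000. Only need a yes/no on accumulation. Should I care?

No, not for a yes/no call. A shift of 13 units is less than 0.1% of your treated reporter signal. Overnight proteasome inhibition often makes cells a little larger and more autofluorescent, which would easily explain it.

Just compare treated with vehicle-treated reporter cells, using the same settings and live singlet gate. If 18,000 is clearly above the vehicle value across replicates, you have accumulation.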